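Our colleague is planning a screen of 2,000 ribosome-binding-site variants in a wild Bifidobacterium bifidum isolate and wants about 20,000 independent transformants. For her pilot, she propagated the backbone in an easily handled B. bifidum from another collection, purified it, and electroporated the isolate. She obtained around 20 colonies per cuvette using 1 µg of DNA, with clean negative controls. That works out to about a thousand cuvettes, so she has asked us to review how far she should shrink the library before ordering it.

Repeat the pilot with backbone purified from dam⁻ dcm⁻ E. coli before cutting any variants. Her estimate treats 20 colonies as the isolate's capacity, but it describes only DNA from one unverified donor. Another B. bifidum may methylate quite different sites, and its plasmid can fare worse than an unmethylated one. Passage through it may have been costing her colonies. This penalty is not well mapped across strains, so improvement has to be measured.

She should test both preps at equal mass on the same competent cells, three times each, with blanks. Transformants per microgram equal the colony count divided by both the DNA mass and the fraction plated. She should keep the present donor only if it beats the unmethylated DNA. The cuvettes required are then 20,000 ÷ (efficiency × micrograms per cuvette), at the dose tested.

If that number is still impractical, she could remove the isolate's recognition sites from the backbone, or produce the library in a restriction-deficient derivative of this very isolate with its methylation preserved. A matched donor can raise yields a hundredfold or more, though that is not guaranteed. Library size should be fixed after the DNA source is settled.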